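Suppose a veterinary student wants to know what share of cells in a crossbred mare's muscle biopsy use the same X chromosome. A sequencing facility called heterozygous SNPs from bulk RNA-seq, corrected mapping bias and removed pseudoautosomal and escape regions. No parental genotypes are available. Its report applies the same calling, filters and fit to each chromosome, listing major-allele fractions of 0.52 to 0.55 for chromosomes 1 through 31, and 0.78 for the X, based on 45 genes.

**1. When would an X value like this fail to measure a cell fraction, and does that apply here?**

It fails when the sample is imbalanced beyond the X. Some RNA-seq libraries have unequal allele counts on autosomes too, possibly through pooling, contamination or chimerism, although the cause is unsettled. They can give a precise, high X estimate without skewed inactivation. A sample is therefore rejected if either of the two autosomes nearest the X in size reaches 0.60 under identical processing.

This mare's autosomes were all processed like her X, and none exceeds 0.55. That is within the ordinary balanced range of 0.50–0.60. There is no global imbalance, so the student can use the usual interpretation without further work.

**2. How is the X estimate obtained from the reads?**

After correcting mapping bias, keep sites with at least ten reads for each allele and choose the deepest in each gene. Discard sites whose reference fraction averages outside 0.40–0.60 across samples. Remove pseudoautosomal and escape regions, since expression from both copies pulls the estimate toward balance.

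Because phase is unknown, convert every reference fraction r to x = max(r, 1 − r). With ten or more SNPs, fit Normal(x; μ, σ) + Normal(x; 1 − μ, σ) by maximum likelihood, holding μ between 0.5 and 1. The fitted μ is the estimate, and 45 genes comfortably meet the minimum.

**3. What should the student conclude?**

About 78% of the sampled cells share one active X, and about 22% use the other. The value lies well above 0.60, below which skew is hard to tell from balance. She should report skewed X-inactivation in this biopsy. The unphased reads do not reveal whether the favored chromosome came from the sire or the dam.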